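Dear student,

A hasty look at a nearly empty electron microscope grid would persuade you that zinc hardly assembles the protein vimentin. Yet an unwashed glass slide reveals large bundles. They probably fail to attach to the grid or come off during washing.

You could similarly misread a faint band from a fragment of the protein FMRP after standard crosslinking. Most of it sits in the discarded pellet, probably bound into large networks. In each case, treatment seems to change what survives preparation. Keep that in mind as we turn to your plan.

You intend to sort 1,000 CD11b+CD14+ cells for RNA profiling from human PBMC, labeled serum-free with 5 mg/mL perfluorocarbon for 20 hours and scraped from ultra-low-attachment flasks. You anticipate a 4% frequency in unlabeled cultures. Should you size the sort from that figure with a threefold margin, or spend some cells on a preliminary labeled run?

You also have a transfer between treatment and measurement, where an altered target can drop out unnoticed. The emulsion stands where the zinc and crosslinker stood, and your emptied flask resembles the washings or pellet. Labeled monocytes may stay there, leaving your sort short. This is unproven, and they might instead internalize CD14, so you must look for hidden cells as well as abandoned ones.

Choose the preliminary run. Overnight labeling can cut the measured fraction roughly 8- to 17-fold, despite those flasks, scraping and undiminished viability. The estimate is thinly supported, but well beyond your margin. Expect 5–12% of baseline and provide for at least 500,000 live events, plus sorting losses. Pair labeled and unlabeled cultures from several donors, and check monocyte recovery itself through absolute yields, a cold EDTA rinse, and CD64 with HLA-DR.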